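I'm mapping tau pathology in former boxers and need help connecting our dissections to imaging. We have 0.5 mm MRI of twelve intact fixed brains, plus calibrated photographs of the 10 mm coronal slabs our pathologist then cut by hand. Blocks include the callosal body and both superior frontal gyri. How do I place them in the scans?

Give each hemisphere its own registration. During dissection the gap between them changes, and they appear to slide in the front-to-back direction. A single smooth surface cannot capture the resulting depth offset, which particularly affects your callosal blocks.

Prepare two 3D hemisphere masks and 0.5 mm grayscale photographs. With a bounded, gradient-free optimizer, minimize the summed distance between modality independent neighborhood descriptors. For each mask:

1. Search rigid positions spanning about 20 mm in depth and 30° per axis, refining from coarse to fine.
2. Add a 3D affine transformation.
3. Warp in-plane using about 32 evenly spaced points and Gaussian radial basis functions.
4. Reoptimize those points in all three dimensions together. Allow about 7 mm through-plane, because stopping at 3 mm can leave anatomy at the wrong level.

Map blocks through T(x) = w(x)T_left(x) + (1 − w(x))T_right(x), with w dropping gradually from one to zero across the midline. Tune that transition for callosal agreement without folding. Its benefit has been assessed only by eye, so measure your error on independently marked structures.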